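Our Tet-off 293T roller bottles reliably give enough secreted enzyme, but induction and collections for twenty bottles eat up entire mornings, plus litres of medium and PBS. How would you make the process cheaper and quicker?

I'd drop the PBS rinses, induce fewer batches and harvest each for longer. Try these on two bottles first, comparing total enzyme activity:

- Drain, refill with dox-free medium containing tetracycline-free serum, and change it at 24 hours. At about 1 ng/mL dox, dilution should suffice, and rinsing can loosen 293Ts. If you need much more dox or induction lags, wash the pooled cells twice by centrifugation and seed densely into dox-free medium, provided early expression doesn't hinder growth.
- Collect every three or four days while cells stay attached and the enzyme remains stable.
- Once confluent, use about 100 to 150 mL per 850 cm² bottle with 2% serum, feeding sooner if it yellows.
- Drain and fill with a peristaltic pump, and pool harvests for one purification.

If output per bottle rises, run fewer bottles. For years of production, a suspension Tet-on line would repay the setup by eliminating most handling.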